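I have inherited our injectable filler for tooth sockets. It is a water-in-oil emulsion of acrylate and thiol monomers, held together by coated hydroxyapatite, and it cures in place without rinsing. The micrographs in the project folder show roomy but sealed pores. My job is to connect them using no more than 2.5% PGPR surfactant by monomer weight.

My instinct is to premix everything, but PGPR meeting the particles first can prevent a stable emulsion. Adding so little after all the water could leave the pores sealed. I will therefore shake in two thirds of the water, add the PGPR diluted in an equal mass of the recipe's thiol, and shake in the remainder, which probably gives it fresh interface. I will shake by hand, since centrifugal mixing may fail with particles. Other labs report mixed outcomes, so I will try all three timings and look for windows by electron microscopy.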